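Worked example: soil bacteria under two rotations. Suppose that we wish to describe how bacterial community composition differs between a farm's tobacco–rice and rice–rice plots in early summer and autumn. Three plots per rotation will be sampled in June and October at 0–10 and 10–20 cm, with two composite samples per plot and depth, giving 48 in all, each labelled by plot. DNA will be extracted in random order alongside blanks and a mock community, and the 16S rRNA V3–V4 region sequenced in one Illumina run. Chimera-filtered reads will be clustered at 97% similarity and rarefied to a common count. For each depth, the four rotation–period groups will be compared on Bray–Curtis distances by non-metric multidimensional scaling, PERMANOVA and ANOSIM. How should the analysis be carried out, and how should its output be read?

First check the blanks and mock community. Because plots are the independent units, average the two composites for each plot, depth and date, leaving twelve profiles per depth. Calculate Bray–Curtis distances and draw the ordination, looking for stress below roughly 0.2.

Could unequal scatter masquerade as a compositional shift? ANOSIM is sensitive to it, but PERMANOVA is fairly robust with equal group sizes, as here. Scatter alone also would not place groups in separate regions of the ordination, so reading the two together is adequate for this description.

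Fit rotation, period and their interaction, permuting whole plots for rotation and dates within plots for period. Three plots per rotation allow only ten distinct splits, so the rotation p-value cannot fall below 0.1, and effect sizes deserve most weight.

Read PERMANOVA R² as the share of variation associated with each factor, and ANOSIM R as running from overlap near zero to strong separation near one. Separate clusters with substantial R² and high R indicate that composition differs between those rotations or periods at that depth.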